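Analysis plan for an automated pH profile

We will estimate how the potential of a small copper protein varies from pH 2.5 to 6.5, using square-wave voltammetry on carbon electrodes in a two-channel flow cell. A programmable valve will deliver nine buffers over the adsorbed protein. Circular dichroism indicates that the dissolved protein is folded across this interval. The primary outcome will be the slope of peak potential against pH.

Randomizing buffer order is customary, but early acid could compromise everything afterward. AcoP, though folded in acidic solution, largely loses its graphite signal at pH 3.5 or lower, and unconfirmed observations suggest no recovery at 4.8.

We will therefore establish our own pairing's range, delivering the lowest pH last. After each step, repeated starting-buffer scans will be compared with a control channel switched identically at constant pH. Matching signals will permit reuse. Persistent extra loss will prompt fresh films at gradually decreasing pH. Only stable peaks will enter the fit.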